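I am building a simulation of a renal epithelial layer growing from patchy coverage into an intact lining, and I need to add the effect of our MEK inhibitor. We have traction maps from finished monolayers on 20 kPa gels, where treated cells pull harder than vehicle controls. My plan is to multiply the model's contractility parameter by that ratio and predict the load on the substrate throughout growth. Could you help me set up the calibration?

Collect subconfluent data before fitting, because that multiplier could point the wrong way during growth. Controls can shed roughly two thirds of their traction on closing while inhibited cells stay level, so your ratio need not mean increased contractility. This is not established across cell lines, so test yours. Run both groups together at about 80% coverage, full closure and points between, with equal culture time and exposure. Estimate how ln(treated/control) changes with coverage, including confidence intervals across experiments. Calibrate each group against its own absolute traction curve. If only controls fall, model the drug as removing that fall.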